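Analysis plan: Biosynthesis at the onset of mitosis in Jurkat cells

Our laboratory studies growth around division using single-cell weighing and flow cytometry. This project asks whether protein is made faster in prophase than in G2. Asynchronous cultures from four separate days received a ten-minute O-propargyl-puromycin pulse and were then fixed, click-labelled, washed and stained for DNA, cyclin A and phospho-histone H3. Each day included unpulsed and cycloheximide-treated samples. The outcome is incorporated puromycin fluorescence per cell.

We will compare prophase with G2 directly. An apparent early-mitotic increase needs further controls when it is inferred from buoyant or dry mass, because cells swell at that stage and incoming solutes can add to the slope. Such a slope has to be remeasured with swelling inhibited and translation shown to be unaffected. Our outcome is label covalently attached to nascent protein in fixed, washed cells. Water and ions taken up during swelling add nothing to that signal, so no swelling inhibitor is required.

1. We will remove debris and doublets, since two joined G1 cells can resemble one G2 cell.
2. Among cells with fully replicated DNA, we will define G2 as positive for cyclin A and negative for phospho-histone H3. Prophase cells will be positive for both. Mitotic cells that have lost cyclin A will be excluded.
3. We will fix these gates before viewing the puromycin channel. The cultures were asynchronous, so growth suppression from a mitotic arrest is not a concern.
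4. We will confirm that cycloheximide strongly reduces labelling, which shows that the signal depends on translation.
5. For each gate, we will subtract the median fluorescence of the matching unpulsed cells from that of the pulsed cells.
6. We will divide the corrected prophase value by the corrected G2 value from the same tube, which cancels differences in staining strength between samples.
7. We will average the four log ratios, calculate a 95% t interval with culture day as the replicate, and transform back to the ratio scale. Event counts will be listed for each gate.

An interval lying wholly above one will be reported as higher protein synthesis per cell in prophase. The conclusion will concern translation, since this assay does not measure net mass gain.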